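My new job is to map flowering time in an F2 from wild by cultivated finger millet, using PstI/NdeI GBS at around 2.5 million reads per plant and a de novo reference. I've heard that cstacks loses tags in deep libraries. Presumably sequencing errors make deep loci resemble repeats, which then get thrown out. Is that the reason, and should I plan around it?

My explanation is possible, but nobody has shown it to be right. Loci might equally be split into entries that each miss the presence cutoff. The loss itself is real in some finger millet libraries with this digest, from roughly a million reads upward, so yes, I should plan around it.

Adjusting repeat filters would be betting on a guess, whereas merging with ustacks is known to remove the decline. I'll gather the plant-labelled consensus sequences into a dummy FASTQ and run ustacks with -m 1. With a wild parent, I'll try -M 2 -N 4 and tighten it if the subgenomes merge. Running cstacks alongside on deep, divergent samples at matched settings will identify the extra tags to screen for repeats and excess heterozygosity.

Redundant tags would still hide SNPs. After a 50% presence filter, I'll run all-against-all blastn, keep one tag per group at 98% identity or better, and align. I'll discard tags whose SNPs conflict in at least 20% of progeny and map flowering time with the remainder.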